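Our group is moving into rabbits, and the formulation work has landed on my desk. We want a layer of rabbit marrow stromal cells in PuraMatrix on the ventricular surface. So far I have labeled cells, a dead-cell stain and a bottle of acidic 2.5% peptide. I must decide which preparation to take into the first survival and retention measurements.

Correcting the pH is tempting, but base aggregates this peptide and raises cell death. Dispersing the aggregates ultrasonically recovers survival without giving a coat that stays on a moving heart. So I'll skip neutralization and combine equal volumes of 1.8% peptide in 10% sucrose and cells in Hanks' solution just before application, giving 0.9% at pH 4–5. Rat stromal cells withstand this for an hour, but rabbit cells need checking against saline at 10 and 60 minutes. I'll judge retention on the heart an hour after closing, since adhesion to glass can mislead.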